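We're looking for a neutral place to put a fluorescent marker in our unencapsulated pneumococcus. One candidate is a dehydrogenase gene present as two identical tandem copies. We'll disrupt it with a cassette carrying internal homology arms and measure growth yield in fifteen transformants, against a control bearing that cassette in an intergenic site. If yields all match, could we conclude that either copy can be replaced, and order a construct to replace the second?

The cost of the cassette itself needn't trouble you, because your control bears it too. Notice, though, that your trial lets the alteration fall in either of two places, while your final construct commits to a particular one. A trial like that vouches only for the places it happens to reach, and surviving selection doesn't tell you which those were.

All fifteen insertions might be in the first copy. If the second sustains normal yield, the locus would look neutral, and you would then build your marker strain by removing exactly the copy it needs for that yield.

Sequence identity is no guarantee against this. A tandem pair can give knockout after knockout in one copy and none in the other, which may be the one determining the phenotype. This behaviour has no known explanation, and its reach beyond one locus is uncertain.

Before ordering, raise the transformants independently and find out where each cassette sits. Combine a primer on the far side of the insertion with one outside the duplicated segment for the first copy, and with one bridging the junction for the second. Check that both repeats are retained. Second-copy mutants with normal yield would support your plan. If there are none, assume neither that the copy is spare nor that its loss is lethal. Try disrupting it with an arm specific to its position, which may or may not succeed, and accept the site only once you have measured that mutant's yield.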